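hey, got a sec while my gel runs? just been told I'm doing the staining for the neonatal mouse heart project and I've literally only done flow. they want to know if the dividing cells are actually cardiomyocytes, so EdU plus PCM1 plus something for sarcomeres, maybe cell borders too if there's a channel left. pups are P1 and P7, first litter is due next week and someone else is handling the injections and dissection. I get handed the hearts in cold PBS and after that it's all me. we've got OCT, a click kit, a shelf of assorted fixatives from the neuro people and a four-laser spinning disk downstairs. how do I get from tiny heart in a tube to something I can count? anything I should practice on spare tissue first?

I'd fix lightly, cut frozen sections, then click before adding antibodies.

1. Rinse out blood and fix in 4% PFA at 4°C, about 2 hours for P1 and 4 for P7, halving the larger hearts.
2. Wash, then sink in 30% sucrose in PBS overnight.
3. Freeze in OCT in dry-ice-cooled isopentane. Cut 10 µm sections onto charged slides and dry for 30 minutes.
4. Permeabilize in 0.5% Triton for 15 minutes, then follow the click kit.
5. Block in 5% donkey serum for an hour, adding mouse-on-mouse block. Incubate with rabbit anti-PCM1 and mouse anti-sarcomeric actinin overnight at 4°C, starting around 1:200.
6. Wash, add secondaries at 1:500 for an hour plus DAPI, wash and mount.
7. Take 40x or 60x stacks from three spaced sections per heart. Count blind, reporting the EdU-positive percentage of PCM1-ringed nuclei per pup.

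DAPI, actinin (488), PCM1 (568) and EdU (647) fill your channels, so swap actinin for WGA on neighboring sections for borders.

Practice cutting and the full stain on spare neonatal heart, with no-primary and no-EdU controls. PCM1 is the fussy one, especially at P1, so try shorter fixation or citrate retrieval if rings are weak. Ask for gut from injected pups as your EdU positive control.

Skip any glyoxal/acetic acid mixes on the neuro shelf, as they can spoil sarcomere staining in heart. If stripes are poor with PFA, try plain 3% glyoxal in PBS (no acid or ethanol) overnight at 4°C on a spare heart, checking that PCM1 and EdU still work.

EdU shows DNA synthesis, which at P7 mostly means binucleation, so claiming division needs further evidence, such as Aurora B midbody staining.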